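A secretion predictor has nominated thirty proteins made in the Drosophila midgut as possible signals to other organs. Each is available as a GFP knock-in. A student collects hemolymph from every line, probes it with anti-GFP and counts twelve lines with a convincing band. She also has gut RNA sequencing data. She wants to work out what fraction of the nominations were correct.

A genuine band requires two events: the protein circulates, with probability p, and its fusion stays secreted, intact and visible, with conditional probability s. Expected detections are therefore 30ps, so 12/30 estimates ps. Since s can be one half or lower, this can badly understate p.

To isolate s, use proteins for which p = 1. Identically blot at least five comparably tagged, established circulating proteins of varied abundance, size and processing. Detecting k of n gives s ≈ k/n, a false-negative rate of 1 − s, and p ≈ (12/30)/s, capped at one. Small panels make this rough. RNA counts cannot supply s, because they do not measure tag loss or misfolding.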